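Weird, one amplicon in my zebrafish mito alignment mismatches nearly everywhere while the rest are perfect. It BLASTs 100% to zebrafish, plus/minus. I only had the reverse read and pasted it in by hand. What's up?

You've pasted it in backwards. A reverse read comes from the opposite strand, so it needs reverse complementing before it will line up. BLAST searches both strands, and plus/minus means that your read matches perfectly in the opposite orientation to the database sequence. Most aligners only try the orientation you give them, hence the mismatches nearly everywhere. The PCR and sequencing are fine.

To fix it:

- Go back to the original read and trim the poor ends, usually the first 20 to 40 bases and the tail where the peaks spread out. Remove any primer sequence at the far end too, since it reflects the oligo rather than your fish.
- Use the reverse complement command in your editor, or seqkit seq -r -p -t dna on a FASTA file. Reversing or complementing alone won't work.
- Replace the pasted stretch and realign from ungapped sequences, so that gaps forced in by the bad version don't linger.

BLAST the corrected piece and the same hit should now read plus/plus. If it still sits badly in the alignment, use the hit coordinates to check that it's in the right place, and make sure you haven't duplicated the overlaps with its neighbours. If you pasted it into a longer consensus, flip only that segment, as the rest is already the right way round.

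A single read is generally fine where the peaks are clean. I'd only get the forward read if trimming leaves a gap or you need to confirm a doubtful base. Next time, mapping the ab1 files to the reference in Geneious or Benchling will handle the orientation for you and keep the traces in view.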